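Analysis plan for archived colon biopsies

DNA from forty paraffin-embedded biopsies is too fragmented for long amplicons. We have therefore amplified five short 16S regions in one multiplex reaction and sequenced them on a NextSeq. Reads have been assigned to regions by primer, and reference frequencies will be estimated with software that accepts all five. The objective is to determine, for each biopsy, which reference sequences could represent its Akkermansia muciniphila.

Each biopsy will receive six whole-community reconstructions under identical settings: one per region and one joint. Five regions may improve average resolution greatly. However, the joint model fits counts assuming equal contributions across amplified regions, so primer bias and read errors can lengthen a particular species' list.

The database will reflect our primers and read length, tolerating two mismatches per primer. We will discard reads under 0.01% of their regional total, and references lacking reads where their primers match perfectly. Shallow regions will be flagged because they can eliminate real taxa.

Within each run, all A. muciniphila groups will be retained. Their frequencies will be divided equally among members and normalized within the species to give p. We will tabulate exp(−Σ p ln p) for all six runs, and the minimum will define the provisional candidates.

Wherever the joint run loses, we will examine regional count imbalance and added references amplifying in only one region. Because selecting the minimum is unvalidated, candidates will be checked against the remaining regions' reads.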